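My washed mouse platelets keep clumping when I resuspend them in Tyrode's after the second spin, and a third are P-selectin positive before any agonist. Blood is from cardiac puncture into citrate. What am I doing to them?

You're most likely activating them during washing, especially if there's no inhibitor present. Add fresh prostacyclin (0.5 µM) or PGE1 (1 µM) before each spin, plus apyrase (0.02 U/ml). Collect into ACD, wash at pH 6.5, and pellet at about 800 g for 7 minutes at room temperature without the brake. Resuspend with a wide-bore tip in calcium-free Tyrode's, pH 7.4, containing 0.35% BSA. Rest them for 30 minutes at 37°C, adding calcium just before use.

The other suspect is thrombin from the puncture. Preload the syringe, draw smoothly in one attempt and discard anything clotted.

To tell which, stain for P-selectin in whole blood and after each spin. If it's high from the start, switch to drawing from the inferior vena cava.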